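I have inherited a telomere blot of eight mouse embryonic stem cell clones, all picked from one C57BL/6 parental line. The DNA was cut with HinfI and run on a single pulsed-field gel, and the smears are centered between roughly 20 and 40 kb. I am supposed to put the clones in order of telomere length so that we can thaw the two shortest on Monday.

Do I need to allow for the roughly 10 kb of subtelomere in mouse HinfI fragments? I would if I were quoting absolute repeat lengths or comparing with human cells. These clones share one background and one enzyme, however, and subtracting a common amount cannot change their order.

I will calculate each mean as usual, ΣODᵢ/Σ(ODᵢ/Lᵢ), using background-subtracted intensity ODᵢ at length Lᵢ. Then I will sort the values, label them as mean fragment lengths and pick the lowest two.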